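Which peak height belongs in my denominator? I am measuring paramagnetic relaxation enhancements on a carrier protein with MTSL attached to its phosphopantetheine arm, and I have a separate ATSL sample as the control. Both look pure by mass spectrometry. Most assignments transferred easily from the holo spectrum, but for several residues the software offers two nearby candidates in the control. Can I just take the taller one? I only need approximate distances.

Pairs like these arise when an amide experiences two environments that interconvert slowly. ATSL differs only slightly from MTSL, but that can be enough to hold a mobile arm in two long-lived states, probably against the protein surface. Mass spectrometry cannot distinguish them, and the affected amides tend to include those with the strongest enhancements.

Take neither peak. Each holds only part of the signal, so your ratio could come out around twofold too high and your distance too long. Even an empty ZZ-exchange result would not exclude very slowly exchanging conformers.

Turn the MTSL sample into its own control, which changes the label by just one hydrogen. Once all paramagnetic data are recorded, add five equivalents of ascorbic acid from a 200 mM stock and leave it for two hours at 25 °C. Avoid DTT and TCEP, which release the label. Check the pH, wait until the recovered peaks stop growing, and remeasure. Then use Γ₂ = R₂(paramagnetic) − R₂(reduced).

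How often ATSL does this is unknown, so confirm that your reduced spectrum has single peaks near the holo positions.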